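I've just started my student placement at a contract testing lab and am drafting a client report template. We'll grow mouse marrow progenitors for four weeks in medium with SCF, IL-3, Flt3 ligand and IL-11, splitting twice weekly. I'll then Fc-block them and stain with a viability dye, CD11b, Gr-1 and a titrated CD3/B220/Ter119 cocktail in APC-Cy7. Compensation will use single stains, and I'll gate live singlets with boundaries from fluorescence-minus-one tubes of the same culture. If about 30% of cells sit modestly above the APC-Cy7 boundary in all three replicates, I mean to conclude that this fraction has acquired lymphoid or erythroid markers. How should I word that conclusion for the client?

The claim rests on a modest shift in one pooled channel, so it depends on what else could put signal there. Four weeks in SCF and IL-3 strongly favors mast cells, probably alongside some macrophages and other myeloid cells. Flt3 ligand and IL-11 support early progenitors, but without IL-7, Notch ligand or erythropoietin, a 30% lymphoid or erythroid fraction would be surprising.

Several ordinary objections are already answered. Granular cells are autofluorescent, but the fluorescence-minus-one tube comes from the same culture and includes that background. It also includes spillover spread from the other stains. Viability and singlet gates deal with most dead cells and aggregates. Breakdown of the tandem would mainly move signal into APC, and would not create this population.

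What that tube lacks is the conjugate itself, so it cannot show whether the conjugate sticks. Cyanine tandems such as APC-Cy7 can bind monocytes and macrophages through the dye, and ordinary CD16/32 blocking does not reliably prevent this. Mast cells can also bind conjugates nonspecifically, particularly where their heparin-rich granule contents are exposed. The cocktail delivers three antibodies' worth of the same dye to a culture likely to be rich in these cells. Titration reduces such binding without proving it absent, and three replicates would reproduce it faithfully. A modest shift is just what it would produce.

Even specific binding would not identify which antigen was present, and B220 is not confined to lymphoid cells. CD11b and Gr-1 cannot settle this, since mast cells may be negative for both.

Don't report marker acquisition, because I think nonspecific binding is more likely, although unproven. Add a tube replacing the cocktail with dose-matched APC-Cy7 isotype controls, and write: "Approximately 30% of live singlets showed weak signal in the pooled CD3/B220/Ter119 channel above the fluorescence-minus-one boundary, compared with [X]% using isotype controls. This may reflect nonspecific conjugate binding by cultured myeloid or mast cells and does not establish lymphoid or erythroid marker expression."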